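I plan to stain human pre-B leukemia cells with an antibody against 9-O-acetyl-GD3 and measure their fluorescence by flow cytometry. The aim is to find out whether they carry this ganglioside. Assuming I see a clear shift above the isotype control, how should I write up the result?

Describe the shift as antibody reactivity. Such antibodies also detect numerous proteins on blots of pre-B leukemia cells, including a band near 100 kDa that contains nucleolin, probably because the proteins bear similar O-acetylated sugars. Proteins may therefore supply some of your fluorescence, which an isotype control cannot exclude.

To confirm the ganglioside, try thin-layer immuno-overlay or mass spectrometry on a lipid extract. Avoid alkali, which removes O-acetyl groups. Finding the lipid will not tell you its share of the staining. Say the cells contain 9-O-acetyl-GD3 only once the extract confirms it.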